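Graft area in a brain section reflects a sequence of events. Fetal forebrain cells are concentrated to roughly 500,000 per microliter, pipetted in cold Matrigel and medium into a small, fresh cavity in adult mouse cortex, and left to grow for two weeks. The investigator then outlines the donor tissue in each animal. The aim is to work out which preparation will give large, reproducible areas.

Area depends first on retention, then on growth. Retention alone suggests a firm gel of at least 3-4 mg/mL. However, walls and packed cells may share that job, and about 2 mg/mL suffices. With 10 mg/mL stock, the Matrigel fraction is therefore 2/10, so mix one part with four of medium. Further matrix (1:3 or 1:2) tends to add gaps and variability, while 1:5 reduces area but possibly favors vessels. The mechanism is unproven and laboratories report mixed outcomes, so measure areas yourself at 1:3, 1:4 and 1:5.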